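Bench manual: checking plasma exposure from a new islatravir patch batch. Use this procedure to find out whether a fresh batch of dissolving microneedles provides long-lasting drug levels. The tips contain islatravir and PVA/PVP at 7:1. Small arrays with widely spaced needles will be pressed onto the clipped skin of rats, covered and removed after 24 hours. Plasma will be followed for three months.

1. **Use the standard 24-hour wear.** Longer wear is needed when this formulation goes onto live minipigs as large, dense patches, whose tips can take two days or more to dissolve. This procedure uses small, widely spaced arrays in rats, where the tips deposit within a day and give months of detectable drug.
2. **Assay unused arrays and weigh each rat.** These values give the applied dose per kilogram.
3. **Take a predose sample, then apply and cover the arrays.** The sample checks for assay interference, and the dressing protects against grooming.
4. **Inspect the arrays on removal and assay them with their dressings and wipes.** This identifies poor applications and sets an upper limit on delivery.
5. **Sample frequently at first, then weekly, within approved blood volumes.** Both the early peak and the long tail contribute to exposure.
6. **Compare dose-normalized exposure with intravenous rat data.** This estimates the fraction actually absorbed.
7. **Judge the profiles against the batch specification.** Accept the batch if both the level and duration of exposure meet it.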